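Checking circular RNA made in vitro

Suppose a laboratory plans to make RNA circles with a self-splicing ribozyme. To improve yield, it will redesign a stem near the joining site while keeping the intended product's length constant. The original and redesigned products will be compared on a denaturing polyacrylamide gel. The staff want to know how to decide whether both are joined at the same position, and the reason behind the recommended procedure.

Most people would compare band heights and take a slower product to mean a different joining site. Yet in one aptamer-tagged fly tRNA reporter, a helix mutation slows the intron circle on urea gels with its junction unchanged. That effect is reproducible, but its cause is unknown. Folding and modification are only possibilities. Whether ribozyme-made circles behave similarly isn't established, so check these products by sequence, which reads the join directly.

Predict both circles, reverse transcribe them, and amplify with divergent primers. A product ladder spaced by the circle's length supports circularity. Sequence each junction and align it to its own precursor to find any gained or missing bases.

If a product forms a doublet, a bulk read may describe just one band. Try excising and sequencing each, remembering that nicked circles or carry-over can also give matching reads.

When the junctions differ, map the new site. When junctions and predicted lengths agree, report no detected change in joining site and record any shift as unexplained.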